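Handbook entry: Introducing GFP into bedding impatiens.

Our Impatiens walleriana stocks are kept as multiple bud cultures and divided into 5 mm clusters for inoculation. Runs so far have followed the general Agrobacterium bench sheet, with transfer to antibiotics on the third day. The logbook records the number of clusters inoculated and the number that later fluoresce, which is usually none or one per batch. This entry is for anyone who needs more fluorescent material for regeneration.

Such counts arise when antibiotics end co-culture before this tissue has had long enough.

1. Pipette off the inoculum, because excess liquid encourages overgrowth.
2. Lay ten clusters per 100 mm dish on filter paper with about 40 µL of inoculation medium and no agar. This restrains Agrobacterium for up to ten days.
3. **Wait six days** at 24°C in darkness, checking for drying and overgrowth. Good expression takes six or seven.
4. Only then begin selection. Confirm the timing with shorter and longer exposures in new cultivars, since supporting evidence is limited.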